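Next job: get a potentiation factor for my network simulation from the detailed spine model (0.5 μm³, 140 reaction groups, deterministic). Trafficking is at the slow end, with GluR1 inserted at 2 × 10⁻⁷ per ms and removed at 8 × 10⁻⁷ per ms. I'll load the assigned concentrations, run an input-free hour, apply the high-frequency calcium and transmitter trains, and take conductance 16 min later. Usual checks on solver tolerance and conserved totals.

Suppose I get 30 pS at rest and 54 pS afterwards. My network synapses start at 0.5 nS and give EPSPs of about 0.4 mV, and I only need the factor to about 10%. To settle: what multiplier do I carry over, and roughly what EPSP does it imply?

The ratio is 54/30, or 1.8, but the two readings differ by 16 minutes of elapsed time as well as by stimulation, so leftover settling would not cancel. Treating trafficking as a two-pool exchange, the relaxation rate is the sum of insertion and removal, 10⁻⁶ per ms, giving a time constant of about 17 minutes. After an hour, about 2.7% of the initial displacement remains, and after 76 minutes about 1.0% remains. Drift between readings is thus roughly 1.7% of the initial displacement.

A 10% error requires about 5 pS of drift, implying a starting displacement of roughly 300 pS. Starting with no surface receptors would contribute only about 0.5 pS. Even starting with all of them at the surface, five times the equilibrium share, would contribute only about 2 pS, downwards. With trafficking among the slowest processes, the hour is adequate.

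The other comparison is between a 30 pS spine and a 500 pS network synapse. Carrying over the ratio treats the larger synapse as more receptors undergoing the same fractional change, so absolute scale cancels. Voltage could scale less than proportionally as driving force falls, but an extra 0.3 mV against roughly 65 mV costs only about 0.5%.

The multiplier to carry over is 1.8, representing potentiation 16 minutes after induction. It takes the network synapses from 0.5 to 0.9 nS and implies an EPSP of about 0.7 mV.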